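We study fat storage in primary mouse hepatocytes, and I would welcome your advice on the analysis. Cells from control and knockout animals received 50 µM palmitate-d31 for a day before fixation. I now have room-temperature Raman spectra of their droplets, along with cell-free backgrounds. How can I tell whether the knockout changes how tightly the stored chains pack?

The usual calibration uses palmitic acid-d31 diluted in oleic acid, and its weakness is that no ratio may resemble your droplets. Palmitate loading can produce ordered lipid whose narrow, downshifted C–D band those mixtures fail to capture.

Build your scale from two phosphatidylcholines, DPPC-d62 and unlabeled DOPC. Combine them in chloroform at half-unit DOPC/DPPC-d62 ratios from x = 0 to 8, dry them on calcium fluoride, and verify uniformity at about ten points each.

Support for this series comes from fixed HeLa cells, where it spans nearly all band shapes and palmitate-loaded droplets sit near zero. Hepatocytes need their own check, so overlay droplets from cells fed palmitate with and without arachidonate.

If they match, turn the slope-corrected, normalized 2000–2300 cm⁻¹ references into a continuous function y(x). Fit each spectrum with y(x) and background, both scaled nonnegatively, plus a straight baseline. Compare x between genotypes, reading lower values as greater order. Inspect residuals at zero, because droplets beyond that end are out of range and could conceal a genotype difference.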